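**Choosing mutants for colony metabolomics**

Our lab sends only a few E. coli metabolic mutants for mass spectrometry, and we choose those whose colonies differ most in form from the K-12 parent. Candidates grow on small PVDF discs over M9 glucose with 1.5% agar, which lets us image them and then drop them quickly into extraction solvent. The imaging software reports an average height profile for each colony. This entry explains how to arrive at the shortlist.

The usual approach is to rank existing mutants against wild type, trusting the firm agar to keep cells in place. However, flagellated cells remain mobile on the disc and produce skewed colonies that vary by chance. A ranking can then promote accidents of spreading and miss real, subtle changes.

1. **Build every candidate in a ΔfliC parent, and use that parent as the control.** This matters most, because colonies without flagella are axially symmetric and repeatable. Projects on motility or on flagella as a matrix component need a different design.
2. **Preserve adhesin and matrix genes.** Removing phase-variable *flu* or *fimA* is unnecessary and risks introducing a shape phenotype.
3. **Include a constitutive chromosomal fluorescent label.** All strains can then be imaged alike.
4. **Standardize the inoculum.** Follow five hours in LB with a roughly 1:5,000 dilution into M9 plus 0.5% glucose. Shake at 37°C for 16–22 hours, back-diluting to keep OD600 below 0.6, so that founders start in similar condition.
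5. **Filter onto sterile 5 mm discs of 0.45 µm PVDF.** Verify by microscopy that cells land singly and well apart, since neighbors merge.
6. **Transfer immediately to plates at 37°C, with the cells on top.** Use 8 mL of the agar medium per 35 mm dish to equalize nutrient supply.
7. **Run a 24-hour pilot of wild type and ΔfliC.** The benefit has only been judged by eye under one set of conditions. Require round outlines, direction-independent profiles and matching replicates before accepting the software's averages.
8. **Measure outer surfaces at one fixed age.** Growth changes from exponential to linear near 24–32 hours, and fluorescence misses much of the anoxic interior.
9. **Rank candidates by height, diameter and local slope.** Some differ only in curvature. Shortlist those whose differences exceed replicate scatter, and extract them alongside the ΔfliC parent so that the chemistry has the same control.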